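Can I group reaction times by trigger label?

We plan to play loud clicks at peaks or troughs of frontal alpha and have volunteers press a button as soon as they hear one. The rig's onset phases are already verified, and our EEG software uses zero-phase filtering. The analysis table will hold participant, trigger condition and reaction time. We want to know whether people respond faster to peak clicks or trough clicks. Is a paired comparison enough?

Each row of your table arises in a fixed order. The rig follows the ongoing alpha, chooses a moment, logs the condition and plays the click. The button then supplies a reaction time. The label is therefore settled before the brain responds to the sound.

Experiments like yours do run into trouble when someone estimates phase shortly after the click. Around 60 ms after a loud sound, zero-phase filtering makes oppositely targeted conditions look nearly in phase, although an estimate using only past samples keeps them nearly opposite. If you were sorting trials by phase at that latency, your groups would depend on the estimator, and you would need to examine both versions.

Your table contains no poststimulus phase, and the onset phases behind its labels are verified. The ordinary analysis applies:

1. Set your rules for misses and anticipatory presses in advance, and apply them equally to both conditions.
2. Interleave peak and trough trials at random, using the same click, so that fatigue and practice do not favor either one.
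3. Keep each trial under the label assigned by the trigger.
4. Calculate a summary chosen beforehand, such as median reaction time, for each person in each condition.
5. Subtract each person's trough value from their peak value.
6. Report the mean difference and its confidence interval. For a paired t test, divide that mean by its standard error, which is the standard deviation of the differences divided by the square root of the number of participants.
7. Give the miss rates as well, so that readers can see whether faster responses came with more omissions.

An additional phase estimate after the click would change neither a label nor a button time. Group the trials by trigger condition and run the paired comparison.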